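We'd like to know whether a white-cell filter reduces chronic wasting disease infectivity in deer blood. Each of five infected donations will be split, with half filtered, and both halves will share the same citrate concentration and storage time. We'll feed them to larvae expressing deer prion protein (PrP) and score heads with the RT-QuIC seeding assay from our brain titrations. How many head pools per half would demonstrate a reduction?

The usual concern would be citrate harming the flies, but equal amounts in both halves mean that it shouldn't bias the comparison.

My concern is measuring removal with a test developed on other material. If it can't see the agent before treatment, a blank afterwards is meaningless, however often you replicate it.

Your unfiltered blood is in that position. Blood-fed flies lack detectable seeding, whether from too few prions or, possibly, a different way of propagating. Both halves would read negative, so a useless filter would be indistinguishable from an excellent one. Spiking with brain could supply a signal, but wouldn't represent the blood's own prions.

No number of pools will do. Put the replication into climbing and survival, which infected blood does affect. Start with three vials of 15 age-matched, mated females per half, in both PrP and same-driver non-PrP flies, and include filtered and unfiltered uninfected blood. Fit a climbing slope per vial and count deaths three times weekly. First establish that unfiltered infected blood accelerates decline only in PrP flies. Then compare halves within each donation, treating the five donors as your independent replicates. A shift towards the uninfected controls would suggest a reduction, but plasma alone affects these flies about as much as whole blood does, so compare serial dilutions of both halves and don't take unchanged slopes to mean that nothing was removed.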